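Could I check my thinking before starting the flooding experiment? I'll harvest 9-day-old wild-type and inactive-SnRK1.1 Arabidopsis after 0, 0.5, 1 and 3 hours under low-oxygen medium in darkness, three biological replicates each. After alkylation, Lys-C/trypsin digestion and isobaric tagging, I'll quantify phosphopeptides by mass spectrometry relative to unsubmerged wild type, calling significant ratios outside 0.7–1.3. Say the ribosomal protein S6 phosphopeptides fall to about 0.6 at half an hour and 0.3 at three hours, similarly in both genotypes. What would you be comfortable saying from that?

The first thing I notice is that these are phosphopeptide ratios without a matching measurement of total protein, so in principle less S6 would look the same as less phosphorylation. Could that explain your numbers? The seedlings would have to lose about 40% of their S6 in half an hour and 70% in three hours. S6 is an abundant structural component of ribosomes, which normally turn over across days. Even stopping its synthesis completely would cost roughly a few percent over your time course, and short hypoxia mainly moves ribosomes out of polysomes while leaving them intact. Protein abundance can't plausibly account for a fall that large and fast, so I'd read it as reduced phosphorylation.

The direction makes sense, too. S6 is phosphorylated by S6 kinase downstream of TOR, and that pathway quietens when energy is short. Your treatment combines submergence, low oxygen and darkness, so I'd describe the response as one to dark submergence.

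Then there is the genotype comparison. SnRK1 can inhibit TOR, so you might have expected the inactive-kinase line to retain more phosphorylation. Since both genotypes are expressed against unsubmerged wild type, your zero-hour samples will show whether they start at the same level. Matching curves would mean that the decline proceeds despite impaired SnRK1.1. That statement is specific to this line, since SnRK1.2 is still present, and three replicates could miss a subtle difference in rate.

I'd be comfortable saying that dark submergence rapidly reduces S6 phosphorylation at the measured sites, to about 60% of the unsubmerged level by 30 minutes and 30% by three hours, and that this response does not require normal SnRK1.1 activity.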